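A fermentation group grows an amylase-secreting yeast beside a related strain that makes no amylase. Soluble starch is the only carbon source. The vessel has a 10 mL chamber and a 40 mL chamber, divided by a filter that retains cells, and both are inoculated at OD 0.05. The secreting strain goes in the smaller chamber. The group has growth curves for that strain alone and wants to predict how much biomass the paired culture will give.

Most people would first take the pure culture's curve and shift it later, reasoning that fewer secreting cells will digest the same starch eventually. That can be right, but it assumes those cells keep enough sugar to multiply.

Consider where the sugar goes. Starch is digested outside the cells, and the products cross the filter, so both chambers feed from one pool. Each population's size is its density D times its volume V. If transfer is fast and uptake per cell is similar, non-producers (n) initially take this share, leaving the rest to producers (p):

f = DnVn / (DnVn + DpVp)

Equal densities cancel, giving f = 40/50 = 0.8. Producers therefore pay for all the amylase but recover only about 1 − f, a fifth, of the sugar. If that barely covers their costs, they cannot multiply, enzyme supply stays low, and both strains may stall. Reversing the chambers gives f = 0.2 and returns four fifths to producers, which may support both strains.

This argument gives no threshold for yeast. Bacillus on protein can stop growing measurably near 0.8, but findings differ among organisms, and some mixtures catch up with or outyield pure producers. Check as follows.

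1. Confirm that the non-producer cannot grow alone on the starch medium.
2. Keep the layout fixed, because swapping changes position as well as ratio. Adjust densities to give f = 0, 0.2, 0.5 and 0.8 at several starch concentrations.
3. Use producers facing cell-free medium to distinguish dilution from suppression.
4. Repeat the pairings on glucose, where both should grow.
5. Follow every mixture to its own plateau, since stopping with the pure culture can make delay look like loss.
6. Calculate total yield by summing density times volume, and non-producer fitness as final f divided by initial f.

If plateau yield falls as f rises, a shifted curve will overestimate the harvest.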